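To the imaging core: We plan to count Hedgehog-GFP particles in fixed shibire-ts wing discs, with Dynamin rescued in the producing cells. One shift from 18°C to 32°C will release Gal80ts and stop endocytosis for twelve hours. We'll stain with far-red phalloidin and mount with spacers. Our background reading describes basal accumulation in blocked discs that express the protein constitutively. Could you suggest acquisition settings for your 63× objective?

Before we set the depth range, note that your reference tissue and your samples enter the block with different histories. One is already loaded with protein, and the other starts empty. When removal stops in a loaded system, whatever piles up can include earlier stock that has moved, and there is more material overall. The site of that pile may say little about fresh output.

Here the earlier stock is the established Hedgehog gradient, which your discs won't have. If we centred the scan where constitutive discs are bright, you could undercount badly and conclude that little new protein reaches the receiving cells.

The two histories do give different patterns. Constitutively expressed Hedgehog builds up on basal membranes, possibly through redistribution or greater dose. Hedgehog induced together with the block forms discrete puncta, biased apically though also present basolaterally, with no basal buildup.

We'll therefore collect stacks through the entire epithelium, lumen included, at about 0.5 µm spacing. Choose display planes afterwards from XZ projections, expecting apical and subapical levels to be the most useful, and take care to distinguish the overlying peripodial cells, which may also express the construct. Please bring unblocked and constitutively expressing discs for comparison, plus uninduced ones on which we can set particle thresholds, starting from a minimum volume of 0.03 µm³.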